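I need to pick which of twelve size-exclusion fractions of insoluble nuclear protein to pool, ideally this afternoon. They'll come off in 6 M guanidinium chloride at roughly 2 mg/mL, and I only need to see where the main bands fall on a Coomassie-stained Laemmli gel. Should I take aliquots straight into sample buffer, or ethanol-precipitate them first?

The second option exists because the eluent is incompatible with the assay. An incompatibility that leaves solids at the starting point can be tolerable, though, if the analyte escapes and the solids are then removed.

Guanidinium will bring down dodecyl sulfate in my wells, but sufficient protein probably runs in first. Treating that as fatal would cost me twelve precipitations for a qualitative answer.

I'll go direct, since about 3 M guanidinium still allows distinct bands. For every fraction, I'll mix 10 µL with 10 µL of water and 5 µL of 5× Laemmli buffer, boil and load. The gel stays at 80 V until there's both a precipitate and a dye front within the stacking gel. Then I'll disconnect it, rinse out the wells, change the running buffer and carry on.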